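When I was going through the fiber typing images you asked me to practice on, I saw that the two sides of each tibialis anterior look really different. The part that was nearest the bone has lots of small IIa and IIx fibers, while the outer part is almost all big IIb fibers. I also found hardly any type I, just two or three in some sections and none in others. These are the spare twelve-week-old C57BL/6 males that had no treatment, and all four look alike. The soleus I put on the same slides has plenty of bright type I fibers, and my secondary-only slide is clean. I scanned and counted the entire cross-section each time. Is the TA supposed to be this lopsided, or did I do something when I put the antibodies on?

Yes, the TA is supposed to be that lopsided, and your staining sounds fine. The deep part near the bone is rich in small, oxidative IIa and IIx fibers, while the outer part is mostly large, glycolytic IIb fibers. Type I fibers are very rare in the C57BL/6 TA, so zero to three per section is normal.

Your controls back this up. The bright soleus fibers show that the type I antibody worked on those very slides, and the clean secondary-only slide shows that the secondaries aren't producing the signal. Uneven antibody coverage also wouldn't follow the anatomy in four mice or make the fibers smaller on one side.

There's no need to restain. For the next batch, these habits will help:

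1. Keep counting the whole cross-section. A few selected fields can give very different percentages depending on where they land.

2. Cut at the same level each time, ideally the mid-belly, because fiber number and proportions change along the muscle.

3. Report fiber size separately for each type, since a shift toward IIa fibers can otherwise look like atrophy.

4. Keep putting soleus on the slide, as it's what lets you trust a type I count of zero.

If you identify IIx fibers by their lack of staining, check that each has a complete outline and well-stained neighbors, so you don't count a hole or a poorly stained patch. Fibers positive for two myosins are usually real hybrids and can have their own category. Save one of these scans as your reference for a normal TA.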